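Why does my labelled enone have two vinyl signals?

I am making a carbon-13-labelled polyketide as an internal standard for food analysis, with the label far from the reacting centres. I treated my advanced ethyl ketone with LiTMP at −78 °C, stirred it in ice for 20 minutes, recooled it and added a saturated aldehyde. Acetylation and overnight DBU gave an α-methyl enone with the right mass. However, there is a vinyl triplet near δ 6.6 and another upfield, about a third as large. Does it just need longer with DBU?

The smaller signal is probably the Z enone, and the first thing to change is the ice bath. It is natural to expect an E1cB elimination to deliver the more stable E alkene from every adduct. With complex ethyl ketones, though, LiTMP enolization above −30 °C can leave you with about 3:1 E/Z two reactions later. Recooling and further DBU are not dependable remedies. Warming may alter the enolate and hence the aldol diastereomers, although that explanation is unproven.

Try this on a little unlabelled ketone first:

1. Add 2 equivalents of LiTMP dropwise to the ketone, about 0.05 M in THF, at −78 °C and stir for 30 minutes.
2. Using an internal probe, warm only to −50 °C for 20 minutes.
3. Return to −78 °C, add 1.5 equivalents of aldehyde and quench with aqueous bicarbonate after 2 hours.
4. Pool the adducts, then acetylate and eliminate as before.

Integrate the crude vinyl signals, and confirm E by an NOE between the α-methyl and γ-protons. To save the labelled batch you already have, separate its isomers.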